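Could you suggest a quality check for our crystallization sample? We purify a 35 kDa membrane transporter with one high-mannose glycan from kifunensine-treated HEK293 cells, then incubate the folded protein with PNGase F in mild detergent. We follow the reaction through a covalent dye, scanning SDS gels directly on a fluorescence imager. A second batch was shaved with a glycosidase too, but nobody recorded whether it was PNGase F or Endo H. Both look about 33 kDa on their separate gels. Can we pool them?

Hold off, because separate gels could hide the difference. Endo H leaves one GlcNAc, and PNGase F leaves none. Although that sugar adds only 0.2 kDa, it can visibly slow a membrane protein this small, since detergent binding, shape and charge also govern migration.

Denature some undigested stock in 1% SDS at room temperature. Keep one aliquot untreated and digest two to completion, one with each enzyme, adding nonionic detergent ahead of PNGase F. Run the digests in adjoining lanes, with the doubtful batch beside the PNGase F product. Load lightly and evenly.

First ask whether the Endo H standard reproducibly sits higher. Evidence for this gap comes from just one protein, and if yours shows none, matching bands cannot justify pooling. If the standards separate, compare each batch with both. The lower position supports complete removal, and the upper suggests retained sugar.

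Redigest the batches with PNGase F too. A shift reveals remaining glycan, but a GlcNAc stub will resist. Since the enzyme's asparagine-to-aspartate conversion may also affect mobility, settle any doubt by mass spectrometry.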